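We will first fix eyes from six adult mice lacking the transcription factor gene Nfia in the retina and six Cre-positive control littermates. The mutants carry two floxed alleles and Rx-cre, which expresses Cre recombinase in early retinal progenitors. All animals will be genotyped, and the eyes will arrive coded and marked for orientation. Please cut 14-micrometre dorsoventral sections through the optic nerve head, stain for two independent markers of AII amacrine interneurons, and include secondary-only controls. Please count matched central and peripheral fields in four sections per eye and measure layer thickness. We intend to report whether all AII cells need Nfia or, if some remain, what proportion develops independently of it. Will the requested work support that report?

Our counts will tell us how many cells carry two AII markers in adult mutant retina compared with controls. To call any remaining cell independent of Nfia, we need to know that it is an AII cell, that we counted it fairly, and that it actually lost the gene.

Identity is reasonably secure. Losing a transcription factor could silence one marker while sparing the cell, but two independent markers make that less likely to mislead us, and secondary-only controls will reveal background. Adult tissue cannot separate cells that never formed from those that later died, although either would show a need for Nfia. Sampling also looks sound. AII density varies across the retina and tissue loss could distort comparisons, but oriented sections, matched fields and thickness measurements address this, with six animals per group as our replicates.

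Gene loss is harder to vouch for. Genotyping shows that a mouse carries Cre and two floxed alleles, without showing that both alleles recombined in every progenitor. Cre drivers can be mosaic, and an early progenitor that escapes will pass working Nfia to its descendants. If a tenth escaped and every AII cell needed Nfia, we might count a tenth of the normal number. We would get the same count if deletion were complete and a tenth needed no Nfia. Clustered survivors would hint at escape, but thin sections could easily obscure that pattern. Since mature AII cells normally express NFIA, we can look for the protein in the survivors themselves.

As requested, then, the work could support a complete requirement if no AII cells remain, but we can be confident that it could not explain any survivors. We should add an NFIA antibody to the AII stains, confirming nuclear signal in control AII cells and its loss in deleted tissue, and score every survivor. Positive cells have escaped deletion, and only negative cells, relative to control AII numbers, should count toward the proportion apparently developing without Nfia.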